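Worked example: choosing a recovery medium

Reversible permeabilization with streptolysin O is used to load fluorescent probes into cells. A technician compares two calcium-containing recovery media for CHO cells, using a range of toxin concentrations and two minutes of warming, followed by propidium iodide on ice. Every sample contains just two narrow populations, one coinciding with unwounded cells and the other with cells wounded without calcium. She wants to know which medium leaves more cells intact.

Dye uptake reflects how permeable a cell remains. When sealing is partial, faintly stained cells fall beneath a valley gate, and the cutoff belongs at the unwounded peak's upper edge. Here the dim population coincides with unwounded cells at every concentration after brief recovery, so the conventional gate is sound. The technician should fix it midway between the populations and compare the percentages below it at matching concentrations. Because this pattern is not found consistently across laboratories, readers should check their own histograms against an unwounded control.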